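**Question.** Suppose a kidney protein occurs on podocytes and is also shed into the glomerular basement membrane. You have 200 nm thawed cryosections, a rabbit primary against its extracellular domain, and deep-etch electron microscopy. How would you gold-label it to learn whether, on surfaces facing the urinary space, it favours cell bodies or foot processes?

**Model answer.** Some of this antigen is embedded in dense material, and targets that reagents cannot reach look scarce. Similarly, a transporter's inward-facing cysteine escapes modification when too little reagent crosses the cell membrane. Basement membrane can label sparsely with gold secondaries, probably because they penetrate poorly, so mapping it calls for a primary, an unconjugated bridge, and gold against the bridge.

The shed pool may therefore be undercounted, but it never enters this comparison, since both surfaces being scored face open space. Two layers will do. Block in 2% BSA, apply the primary overnight at 4°C, wash, and add gold anti-rabbit for two hours. Compare particles per unit of exposed surface, alongside a no-primary control.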